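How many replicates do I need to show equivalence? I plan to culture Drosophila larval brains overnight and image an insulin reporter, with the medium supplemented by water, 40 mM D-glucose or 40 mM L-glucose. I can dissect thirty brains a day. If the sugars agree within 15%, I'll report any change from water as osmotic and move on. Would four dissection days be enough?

Best answer: Before counting brains, ask what agreement would mean when the control is a substantial treatment in its own right. Whatever it does in the same direction as the test gets written off, and replication only makes that error more precise.

Cell biologists meet this when adding compounds to Chlamydia-infected cultures. Just changing the medium partly suppresses the histone marks being measured, possibly by restoring enzyme cofactors, so the refreshed control has already done some of what the compound is meant to do.

Your L-glucose could likewise be doing some of glucose's work, since it is just as chemically reactive. You might pass the equivalence test and abandon a real sugar response. I can only suspect this for fly brains, but in C. elegans either glucose at 40 mM lowers a neuronal insulin reporter, and equimolar sorbitol doesn't.

So budget for four groups. L-glucose tells you whether metabolism is needed, but can't be your sole control for osmolarity. Include 40 mM sorbitol from the first day, and divide each day's brains among all four conditions. Use a pilot to estimate variation between days, then choose enough days to compare each glucose directly with sorbitol, with confidence intervals. A nonsignificant difference between sorbitol and water proves little. Report a likely osmotic effect only if sorbitol reproduces what both glucoses do.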